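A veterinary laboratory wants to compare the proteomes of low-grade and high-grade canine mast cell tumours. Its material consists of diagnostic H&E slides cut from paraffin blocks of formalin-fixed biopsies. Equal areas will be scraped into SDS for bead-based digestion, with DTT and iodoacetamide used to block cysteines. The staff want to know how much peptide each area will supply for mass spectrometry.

Write the peptide yield as Y = A × u × r, where A is the area at fixed thickness, u is the yield per unit area of unstained tissue, and r is the fraction retained after staining. Estimating from area alone assumes that r equals one.

However, SDS extracts dye along with protein. When reduction and alkylation take place in that mixture, r can fall to roughly 0.2, possibly because eosin reacts with iodoacetamide and impairs digestion. The laboratory would then need five times the area.

The usual workflow already washes the beads after alkylation, so late washing evidently does not prevent the loss. It follows that purification belongs earlier. Bind the untreated extract to SP3 beads in 70% acetonitrile, wash with two changes of 70% ethanol and one of acetonitrile, and resuspend in ammonium bicarbonate. Then apply 10 mM DTT, 20 mM iodoacetamide and trypsin in turn. This should return r to about one.

These expectations are borrowed from human brain. Estimate r for both orders by dividing stained by unstained fluorometric yields from matched sections of several dogs.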